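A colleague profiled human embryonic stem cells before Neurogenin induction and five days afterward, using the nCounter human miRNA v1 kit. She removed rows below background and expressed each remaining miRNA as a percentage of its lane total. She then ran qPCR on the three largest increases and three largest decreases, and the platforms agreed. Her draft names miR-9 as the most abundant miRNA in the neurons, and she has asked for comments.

The ranking is not yet supported, because all six validation targets came from what the panel detected. Biology predicts plenty of miR-124 in these neurons, and this kit can miss it. Omitting a share f inflates every other share by 1/(1 − f), so losing three quarters of the pool would quadruple them.

She should search the unfiltered rows for miR-124 and other expected miRNAs, then assay the doubtful ones by qPCR in the original RNA. The plate also needs at least two anchors, which are miRNAs well above background with matching fold changes on both platforms. Some of her six may qualify.

For a missed target, she should multiply each anchor's positive-control-normalized count by 2^(Cq of anchor − Cq of target) and average the results within each replicate and day. That value replaces the failed reading, flagged as qPCR-derived, before all percentages and ranks are recalculated. The draft should call these approximate and show whether each anchor alone gives the same leader. If qPCR finds the doubtful miRNAs scarce, her table can stand.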